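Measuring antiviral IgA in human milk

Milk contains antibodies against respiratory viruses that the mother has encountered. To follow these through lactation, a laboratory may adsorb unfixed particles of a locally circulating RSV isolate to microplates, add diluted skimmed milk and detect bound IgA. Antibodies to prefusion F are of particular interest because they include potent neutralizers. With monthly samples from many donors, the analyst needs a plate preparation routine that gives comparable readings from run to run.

The most important choice is to coat briefly at about 20 °C. Although antigens are customarily coated in the refrigerator, many RSV clinical isolates are less stable there. A day at 4 °C can cost a sensitive isolate over half its prefusion signal without changing total F. The plate then appears well coated but will probably underreport prefusion-specific IgA.

1. Dilute an untested isolate in a neutral isotonic buffer such as PBS, at a controlled 20 °C. Do not assume that ice is safe.
2. Coat for one to two hours, block and use immediately, since prefusion F also decays at 20 °C. If overnight coating is unavoidable, seal the plate and keep it at 20 °C for as little time as practical. Do not refrigerate blocked plates.
3. Before using donor samples, compare 4 °C with 20 °C at baseline, 12 hours, 24 hours and the planned duration. Count any chilled purification as cold exposure. Loss can be delayed, so passing a short test does not justify a longer hold.
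4. For each condition, probe at least three wells with a prefusion-specific antibody such as AM22, and three more with an antibody to both conformations, such as palivizumab. Subtract background to obtain P and T, respectively.
5. Calculate I = P/(P + T), then divide I by its baseline value. The result expresses relative retention and is not the fraction of molecules in the prefusion state.
6. Adopt the condition with the highest retention and adequate total signal. Refrigeration is acceptable if the pilot supports it. If neither overnight condition remains near baseline, coat on the day of use.
7. Include both antibodies on every milk plate. Where infectivity matters, titrate it separately, because noninfectious particles can retain prefusion signal and rewarming does not restore infectivity.

The buffer and coating times are unvalidated starting points. Evidence on conformation is narrow, and purified or adsorbed particles may differ from suspended ones. Repeat the pilot for each new isolate, even if a laboratory strain tolerates the routine.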